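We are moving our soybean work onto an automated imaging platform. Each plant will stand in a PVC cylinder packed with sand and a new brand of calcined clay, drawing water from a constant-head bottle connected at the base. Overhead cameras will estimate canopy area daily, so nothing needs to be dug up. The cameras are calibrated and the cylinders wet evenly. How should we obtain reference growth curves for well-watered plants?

Your reference curves could record stunting as normal growth. Wick-watered soybean in this medium can grow poorly and root shallowly in bare PVC, however you measure it. Give every cylinder a polyethylene liner with an open base, although you will never extract roots. The effect has no confirmed explanation and rests on one growing system, so check its importance in yours through shoot weights and root depths from replicated lined and unlined cylinders.

Before imaging, confirm that soybean matures healthily in the new clay. Even wetting cannot reveal whether it causes dead leaf patches or kills plants early.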